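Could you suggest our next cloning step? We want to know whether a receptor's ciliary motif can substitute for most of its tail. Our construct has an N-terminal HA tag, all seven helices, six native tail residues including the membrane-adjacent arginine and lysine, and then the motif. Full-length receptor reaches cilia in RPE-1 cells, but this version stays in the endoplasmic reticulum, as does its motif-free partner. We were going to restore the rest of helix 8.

Go ahead with helix 8. I would put the junction first if you had cut flush with the membrane, because losing the basic residues that seat the helix can make a functional motif appear dead. Your six-residue stub already supplies the native arginine and lysine, so there is nothing to replace there.

Build the helix 8 extension with and without the motif, keeping the tag where it is. Score reticulum overlap and ciliary enrichment against full-length receptor. That pair will help distinguish a folding or export contribution from motif-dependent ciliary delivery.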